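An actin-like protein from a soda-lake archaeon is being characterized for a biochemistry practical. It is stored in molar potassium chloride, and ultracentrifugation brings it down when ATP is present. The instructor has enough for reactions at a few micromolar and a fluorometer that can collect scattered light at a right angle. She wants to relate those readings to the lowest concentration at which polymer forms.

Begin with mass balance. Below the critical concentration Cc, essentially all protein is unassembled. Above it, the excess forms polymer, so total concentration C gives polymer P = max(0, C − Cc).

If each unit of polymer contributes intensity m over a baseline b, the detector reports

I = b + m·max(0, C − Cc).

The bend is measurable only if m·P exceeds the noise. Here P is at most a few micromolar, so everything depends on m, which grows as subunits gather into larger objects. Sedimentation places no such demand on brightness. A haloarchaeal actin can therefore pellet while simply adding ATP leaves its scattering flat for hours.

The remedy is to raise m with a crowding agent. PEG can produce bundles and a usable signal, probably by collecting short or unstable filaments, although that explanation is untested. The procedure follows from this.

1. Obtain an uncrowded reference. Incubate a series with 2.5 mM MgATP for three hours at 37 °C and centrifuge at about 436,000 × g for 30 minutes. The x-intercept of pelleted against total protein estimates Cc.
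2. Transfer fresh protein into nucleotide-free 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP.
3. Try the top concentration with 3 mM MgATP, with and without 17.6% PEG 8000, alongside ADP and protein-free samples. Watch for KCl crystals. Tune PEG until ATP stands clear and ADP stays near background, leaving it out if unnecessary.
4. Hold a series bracketing the reference at 37 °C for three hours, with several points below it to define b.
5. Measure at 90° and 315 nm, confirm that later readings agree, subtract PEG blanks and fit the equation.

Crowding can alter Cc as well as m, so report both estimates as apparent, even if they are close. The recipe derives from a single protein, which makes step 3 essential for this one.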